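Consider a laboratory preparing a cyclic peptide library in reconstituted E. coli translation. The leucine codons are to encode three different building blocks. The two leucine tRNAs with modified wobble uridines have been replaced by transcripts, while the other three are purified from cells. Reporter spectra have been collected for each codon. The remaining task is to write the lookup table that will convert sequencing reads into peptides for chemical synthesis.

A lookup table requires one dominant reader per codon, which this mixture may not provide. Native tRNAs can outcompete weaker transcripts even through a mismatch. Hyperaccurate S12 ribosomes help only partly, rejecting third-position G:A pairs (anticodon base first) while admitting C:A. Therefore, make all five tRNAs as transcripts and use those ribosomes too. Compete equal amounts, each carrying a different leucine isotopologue, and divide each overlap-corrected peptide peak by their sum. Build the table from the winners, scrutinizing A-ending codons, and confirm it with the actual building blocks.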